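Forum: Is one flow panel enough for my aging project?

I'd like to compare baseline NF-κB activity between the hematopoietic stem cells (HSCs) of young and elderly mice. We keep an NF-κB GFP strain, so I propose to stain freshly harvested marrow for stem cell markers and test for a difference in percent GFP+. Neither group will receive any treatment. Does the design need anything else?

What stands out is that percent positive is your only measure of unstimulated HSCs across ages. In one such strain, that figure goes down in old animals while the cells' own pathway readouts, examined separately, go up. Weak chronic signaling might escape detection, though that is just one candidate explanation.

Add Il6 mRNA and surface IL-6R and TLR4 for fresh HSCs, and phospho-p65 for LSK cells (stem cells plus progenitors). Look for agreement among them, since the first three have additional regulators and LSK composition varies with age.

Also check your strain directly. Sort all HSCs from each age, write down their GFP+ percentage, and run several NF-κB targets, Il6 among them, on those very cells. Conflicting directions tell you the percentage can't be used unaided.

You can learn more about the reporter by stimulating LSK cells or replating colonies from GFP+ and GFP− HSCs, but neither reveals the cause of an age-related drop. Make the endogenous set your main outcome and move GFP to second place.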